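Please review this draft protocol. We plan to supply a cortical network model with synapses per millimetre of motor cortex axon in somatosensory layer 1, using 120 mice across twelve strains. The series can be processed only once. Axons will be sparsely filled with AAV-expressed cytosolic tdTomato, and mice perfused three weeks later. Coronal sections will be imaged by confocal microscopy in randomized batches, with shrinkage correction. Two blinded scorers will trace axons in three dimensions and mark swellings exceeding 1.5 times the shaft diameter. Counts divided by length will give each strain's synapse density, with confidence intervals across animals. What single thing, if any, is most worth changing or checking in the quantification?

Let's put what we measure, swellings per millimetre, beside what the model needs, synapses per millimetre. Equating them requires accurate lengths, consistent scoring and an average of one synapse per counted swelling in every strain. Three-dimensional tracing and shrinkage correction look after length, and sparse labelling limits confusion between axons. Blinding and randomized batches keep scorer expectations and imaging drift from masquerading as strain effects. Nothing yet supports the conversion from swellings to synapses.

We can sketch two axons with identical synapse densities. One has a thin shaft and plump boutons, nearly all of which pass our threshold. The other has a thicker shaft, with many synapses on slight bulges or on the shaft itself, and scores much lower. Cytosolic tdTomato reports volume, so a mitochondrion without a synapse can also count, while a bouton contacting two spines counts only once. Studies disagree on how much such cases distort the count. Moreover, many shafts are thinner than the confocal resolution limit, making our diameter ratio partly a property of the microscope.

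Could these errors cancel? They might, but we have no reason to expect it, and strains differing in axon calibre could have different biases. Both scorers would agree on the same wrong answer, and 120 mice would simply narrow the intervals around it. Synaptic immunostaining would help, although puncta in dense layer 1 neuropil are hard to assign to one axon by confocal microscopy. Electron microscopy resolves the contacts directly, but requires suitable fixation and reserved tissue, which we must arrange before the single processing run.

The risk most worth addressing is that we give the model a systematically biased synapse density. We should add a correlative volume electron microscopy calibration, established in pilot mice and applied to a small reserved sample across strains. By counting every synapse along segments already scored by confocal, including the stretches between swellings, we can estimate the conversion and carry its uncertainty into each strain's value.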